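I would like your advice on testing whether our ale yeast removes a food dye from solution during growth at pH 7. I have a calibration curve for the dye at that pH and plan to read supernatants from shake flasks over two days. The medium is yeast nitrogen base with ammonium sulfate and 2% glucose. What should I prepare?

Use 2.5 g/L each of ammonium sulfate and urea, in ammonium-free nitrogen base. Ammonium alone acidifies the culture, while urea alone raises pH and can markedly slow growth. Together they cancel much of the drift, so 16.5 mM disodium phosphate with 1.8 mM citric acid should suffice. Resist adding more, because doubling that buffer causes a long lag at neutrality. Adjust to 7.0 and filter-sterilize. Expect pH to slip by up to half a unit. Your strain is untested, so first follow its pH and compare growth against ordinary medium.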